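A flat chromatography trace suggests that a bacterial culture has made no peptide, especially when added pure peptide shows up perfectly. Yet a detergent-treated sample can reveal plenty on a gel. The product is probably wrapped in membrane vesicles, and a control added loose cannot test recovery from an enclosure.

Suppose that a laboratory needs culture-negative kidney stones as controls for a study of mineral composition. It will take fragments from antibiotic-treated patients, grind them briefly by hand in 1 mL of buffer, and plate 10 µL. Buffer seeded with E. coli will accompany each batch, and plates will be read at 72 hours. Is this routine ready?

Again the control is free while the target is embedded, so poor extraction would pass unnoticed. The seeded bacteria correspond to the pure peptide, and coarse fragments probably to the vesicles. Colonised stones could therefore enter the negative group. Detergent extraction is no model here, because culture needs living cells.

Change the crushing step first. Positive stones can lie close to the plating limit of 100 colony-forming units per mL, and limited evidence suggests that brief grinding misses about one in four. One short burst of bead beating seems to release more than it destroys. Give each fragment 15 seconds with metal beads in a reinforced tube at about 8,000 rpm, and investigate any colony before accepting that stone as a control.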